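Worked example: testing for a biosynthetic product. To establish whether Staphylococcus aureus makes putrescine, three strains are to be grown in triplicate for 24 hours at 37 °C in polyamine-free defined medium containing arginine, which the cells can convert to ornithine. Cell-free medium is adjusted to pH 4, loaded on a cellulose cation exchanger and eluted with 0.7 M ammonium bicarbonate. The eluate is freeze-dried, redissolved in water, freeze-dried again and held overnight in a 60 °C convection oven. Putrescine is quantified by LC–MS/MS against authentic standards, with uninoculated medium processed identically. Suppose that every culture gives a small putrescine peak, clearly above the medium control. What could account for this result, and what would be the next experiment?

The uninoculated medium accounts for putrescine from reagents, the exchanger and processing of the starting ingredients. A consistent excess in all nine cultures therefore depends on bacterial growth.

The control does lack any ornithine released by the cells, and ornithine could accompany putrescine through the cation exchanger. Could the work-up decarboxylate it? That would require an appreciable reaction during freeze-drying or one night at 60 °C. Uncatalysed amino acid decarboxylation is extraordinarily slow at that temperature. Dry amino acids generally need around 200 °C to decompose, and even carbonyl-assisted decarboxylation usually needs well over 100 °C. Glucose, the main potential carbonyl partner, mostly passes through the exchanger before heating. The oven step removes residual ammonium bicarbonate and is too mild to be a likely source of the peak.

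That leaves production by the cells, either through decarboxylation of ornithine or from arginine through agmatine. A small peak could reflect a low-flux pathway or a side activity of another decarboxylase. It does not identify an enzyme, and because only medium was sampled, it does not measure what the cells retain.

Isotope tracing would establish the origin of the carbon skeleton. Grow the strains with uniformly ¹³C-labelled arginine and, separately, labelled ornithine, sampling cells and medium over time. Putrescine made from either precursor will carry four labelled carbons, shifting the underivatised protonated ion from m/z 89 to 93 at the same retention time. Efficient labelling from ornithine would favour direct decarboxylation, while labelling mainly from arginine, accompanied by labelled agmatine, would favour the other route.

The best explanation is that these strains make and release a small amount of putrescine, and the next experiment is labelled-precursor feeding to confirm synthesis and identify the route.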